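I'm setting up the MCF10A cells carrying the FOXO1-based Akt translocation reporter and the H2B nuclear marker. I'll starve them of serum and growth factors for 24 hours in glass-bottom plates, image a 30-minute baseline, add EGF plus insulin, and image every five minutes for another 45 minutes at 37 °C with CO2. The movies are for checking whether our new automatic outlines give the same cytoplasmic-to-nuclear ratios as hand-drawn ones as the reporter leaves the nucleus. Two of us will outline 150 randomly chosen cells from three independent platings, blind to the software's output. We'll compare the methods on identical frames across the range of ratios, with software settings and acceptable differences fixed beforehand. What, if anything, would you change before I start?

Your question is whether two ways of outlining give the same ratio from the same pixels, which removes many of the usual worries about this reporter. A 24-hour starvation may stress some cells, EGF plus insulin drives more than one pathway, and reporter location is an imperfect measure of Akt activity. Those would matter for a signalling claim, but here both methods see the same biology.

What you need from the treatment is a good spread of ratios. Starvation should put much of the reporter in the nucleus, and the combined stimulus should drive it out well within 45 minutes. Five-minute sampling is coarse for kinetics, but cells respond at different rates and to different extents, so you should still collect intermediate values.

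Using hand outlines as the reference assumes that people can see the boundaries, and a moving reporter does strain that assumption. The nuclear edge vanishes in that channel when the compartments are equally bright, but H2B supplies it independently. The cytoplasm will be dim at baseline, making its edge harder to draw and the ratio more sensitive to background. That is a real part of the task, though, and having two people outline lets you see how uncertain the reference is there.

Bleaching and focus drift are shared by identical frames, and if they trouble the software more than the people, that is a legitimate finding. An error that grows as the nucleus empties could hide in an overall average, but you are comparing across the range. Random selection guards against choosing easy cells, while blinding and fixed settings and limits prevent tuning towards agreement. Three platings are reasonable for a claim about these imaging conditions.

I would start as planned, with no change to the experiment. When you calculate uncertainty, just keep repeated frames from each cell grouped together. I am quite confident this design will give a fair answer about whether the automatic outlines can replace the manual ones.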